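The shrimp protocol I've been reading is meant to get intact nuclei out of frozen digestive gland for sequencing. Thawing in buffer already frees them, and the customary detergent can ruin them, probably by attacking nuclei that are already exposed. A poor yield then looks like a reason to treat them harder.

A fruit fly method uses a heat-activated gene to start DNA replication simultaneously across salivary gland nuclei. The usual 37 °C pulse scatters the starts, whereas 35 °C keeps them together, probably because the hotter cells recover unevenly from a halt in transcription.

The mechanisms differ, but in both a harsher treatment spoils the very product it was meant to deliver.

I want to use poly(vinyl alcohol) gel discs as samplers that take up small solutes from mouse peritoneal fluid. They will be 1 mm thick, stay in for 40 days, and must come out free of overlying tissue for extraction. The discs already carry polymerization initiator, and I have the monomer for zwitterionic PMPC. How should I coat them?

I too have a treatment whose extent is mine to set, and more of it could undo the benefit. Chain growth is my detergent or heat, and a tissue-free surface is my product. If I grow all I can, I risk retrieving discs sealed in collagen, mistaking poor uptake for low solute levels, and coating the next batch more heavily still. Unlike the detergent, though, the coating can't simply be dropped, since bare gels often become encapsulated too.

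The right length has to come from knowledge of PMPC. Micrometre brushes wet perfectly but can provoke far more fibrosis than none, probably because they roughen the gel. About ten units stays smooth and can prevent encapsulation.

I'll use 500 mM monomer with 50 mM sacrificial initiator and copper catalyst, sparge with argon for 30 minutes, and irradiate at 365 nm for 20 hours. The contact angle should barely move, so I'll confirm grafting by surface phosphorus. Only batches no rougher than bare gel will go into mice, alongside uncoated discs.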